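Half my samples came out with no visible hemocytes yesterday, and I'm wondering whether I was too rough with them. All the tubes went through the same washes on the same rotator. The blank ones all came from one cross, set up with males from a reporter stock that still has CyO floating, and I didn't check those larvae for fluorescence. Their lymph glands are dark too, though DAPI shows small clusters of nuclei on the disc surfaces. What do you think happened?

Most likely those larvae inherited CyO instead of the reporter. Rough handling wouldn't single out one cross or darken the lymph glands, and the nuclear clusters are probably unlabelled hemocytes still in place. Curly wings can't be scored in larvae, so this is easy to miss.

1. Check leftover larvae from that cross under a fluorescence scope, beside a known positive. Heterozygous fathers should give about half with glowing hemocytes. If the dark siblings emerge Curly, that confirms it, provided the mothers carried no CyO.
2. If none glow, check the stock itself and the fathers' genotype, since the wrong males may have been used or the reporter lost. If the reporter needs GAL4, make sure the cross supplies both parts.
3. For the repeat, use straight-winged males, which should be homozygous, and select fluorescent larvae before dissecting. If homozygotes are scarce or sickly, rebalance over CyO-GFP or a Tubby-marked CyO and select against the marker.

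Don't score yesterday's blanks as zeros. If the tissue is recoverable, you can stain with anti-Hemese or anti-NimC1 to identify the clusters, but compare counts only with controls stained the same way. Some stocks lack the NimC1 epitope, so include a lymph gland as a positive control. Your washes can stay as they are.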